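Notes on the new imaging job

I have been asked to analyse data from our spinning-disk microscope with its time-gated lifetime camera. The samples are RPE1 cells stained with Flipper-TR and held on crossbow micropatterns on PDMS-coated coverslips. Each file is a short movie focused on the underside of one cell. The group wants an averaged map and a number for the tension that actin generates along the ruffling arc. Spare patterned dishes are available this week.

A quick arc-minus-centre number would exaggerate what actin contributes. Changing the detector does not help, because the cause lies in the sample. On PDMS, as on glass, adhered membrane has a shorter lifetime than free membrane, by about 0.25 ns on glass. My slice will include free membrane bending upward at the border, so I expect a 1–2 µm rim regardless of actin.

I will use the spare dishes for arrest with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The patterns give me matching shapes. After binning both groups by distance from the outline, out to 10 µm or beyond, I will report untreated minus arrested lifetime in each bin.

What I am looking for is an approximately straight decline over about 10 µm, which a stationary but ruffling arc can still sustain. Arrest should erase that slope and spare the rim.

I should take the rim width from my own arrested profiles, and measure this instrument's top-bottom difference using upper membrane about 3 µm higher. Without calibration, my answer stays in nanoseconds.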